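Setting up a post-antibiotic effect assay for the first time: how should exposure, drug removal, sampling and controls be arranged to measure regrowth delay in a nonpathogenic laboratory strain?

Use a one-hour exposure, remove the drug by 1,000-fold dilution, and follow regrowth by viable counts. For E. coli K-12, first measure the MIC in cation-adjusted Mueller-Hinton broth, then use the same medium throughout.

- Expose log-phase cells at 10^6 to 10^7 CFU/mL to 5 or 10 times the MIC, shaking at 37°C alongside an untreated control.
- Dilute both 1:1,000 into prewarmed broth. Also dilute untreated cells into broth containing one thousandth of the exposure concentration, to confirm that residual drug has no effect.
- Include a sterile broth control.
- Plate several tenfold dilutions before exposure, immediately after removal, and hourly for 6 to 8 hours.

The post-antibiotic effect is T minus C, the times that treated and untreated cultures take to rise tenfold above their own counts immediately after removal. Repeat on three separate days. Ciprofloxacin is a useful positive control, typically giving 1 to 3 hours, whereas ampicillin gives little or none.

Run a pilot first, since rapid killing plus dilution can leave nothing to count. If that happens, shorten the exposure or replace dilution with two or three centrifugation washes, handling controls identically. Optical density is convenient for screening, but killing and filamentation distort the apparent delay.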